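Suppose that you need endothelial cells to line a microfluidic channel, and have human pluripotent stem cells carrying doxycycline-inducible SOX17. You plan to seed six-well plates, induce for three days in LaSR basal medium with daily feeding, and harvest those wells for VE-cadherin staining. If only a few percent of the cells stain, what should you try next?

Notice that the factor will have been tried under just one culture routine. Any such test measures the candidate and its surroundings together, so a failure cannot tell you which to change.

Here the surroundings include the base medium and the fact that the cells stay where they were seeded. Both can depress conversion. SOX17 can give under 5% VE-cadherin-positive cells in undisturbed wells, yet over 40% after sparse replating, with no extra induction time or growth factor. The reason is unknown, and not every line needs it. Building a new line now could therefore mean abandoning one that works.

Test passaging and medium before replacing the factor. On day 2, dissociate with Accutase and replate at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Keep undisturbed and uninduced wells alongside, stain them all on day 5, and count the cells, since lining a channel takes numbers as well as purity. Run this comparison in LaSR basal, mTeSR and plain DMEM/F12. The last can lift ETV2 conversion from about 30% in LaSR basal to over 90%, although SOX17 may prefer another. If replated cells gain VE-cadherin but lack CD31, add 25 ng/mL FGF2 from day 2, keeping the replating step.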